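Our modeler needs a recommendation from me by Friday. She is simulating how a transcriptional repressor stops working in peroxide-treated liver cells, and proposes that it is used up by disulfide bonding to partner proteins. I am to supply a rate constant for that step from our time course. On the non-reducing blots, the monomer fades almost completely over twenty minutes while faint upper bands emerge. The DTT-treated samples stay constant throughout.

Fitting the monomer decay would give her the rate at which antibody signal disappears. That equals complex formation only if the lost protein really shifted, and those faint bands make me doubt it. Most of the repressor could remain monomeric but unrecognized until reduced. The constant DTT lanes fit either explanation, so we could be building the model around a minor species.

I need diagonal gels at several time points. I will block thiols with N-ethylmaleimide before lysis, separate without reductant, and then reduce each excised lane, beginning with 500 mM DTT at 65 °C for 15 minutes and titrating to maximal recovery. Each strip then goes across a second gel with reducing buffer, followed by blotting.

From unsaturated images, I will take the diagonal monomer spot, D, and the summed complex-derived spots at that height, C. The curve to fit is C/(C + D) against time. If it stays low, sequestration alone is a poor explanation.

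Masking has only been inferred for one protein, and large complexes can be undercounted, so she should leave the constant open now and treat my eventual value as rough.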